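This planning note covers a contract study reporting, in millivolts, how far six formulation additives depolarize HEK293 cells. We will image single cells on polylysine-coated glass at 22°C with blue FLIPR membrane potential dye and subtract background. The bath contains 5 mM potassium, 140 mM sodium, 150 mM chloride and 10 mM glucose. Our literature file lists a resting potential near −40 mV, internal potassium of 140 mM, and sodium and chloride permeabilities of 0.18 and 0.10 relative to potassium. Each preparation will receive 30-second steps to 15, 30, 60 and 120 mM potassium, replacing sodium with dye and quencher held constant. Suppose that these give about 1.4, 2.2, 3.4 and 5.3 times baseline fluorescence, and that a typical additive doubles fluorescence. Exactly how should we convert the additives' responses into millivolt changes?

The usual conversion assigns each potassium step a Goldman voltage and interpolates, but it depends on the filed permeabilities describing these cells.

At 22°C, RT/F is 25.4 mV. Assuming 30 mM internal chloride, the baseline Goldman numerator is 5 + 0.18 × 140 + 0.10 × 30 = 33.2. Each millimolar of potassium replacing sodium adds 0.82, while the denominator stays constant. The 30 mM step therefore gives 25.4 ln[(33.2 + 0.82 × 25)/33.2] = 12 mV, placing a doubling slightly below that.

However, a singly charged dye at equilibrium, with fluorescence proportional to uptake, should brighten only exp(12/25.4) = 1.6-fold, against the stated 2.2. Doubling would require 25.4 ln 2 = 18 mV, so the two conversions disagree substantially.

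The chloride assumption cannot explain this, since even zero internal chloride predicts only (30.2 + 20.5)/30.2 = 1.7-fold. Incomplete equilibration, saturation or residual background would shrink the response, and dye and quencher are constant. Oversubtracted background or nonlinear fluorescence could enlarge it, but the cells may well be more potassium-selective and more negative at rest than the file says. Fluorescence alone cannot distinguish these explanations.

The conversion should therefore use measured voltages. Record by perforated-patch current clamp from representative cells during the same potassium steps, at 22°C with dye and quencher present, confirming that fluorescence plateaus. Plot each preparation's background-subtracted fluorescence ratios against those measured depolarizations, then interpolate each additive's response. A doubling lies (2 − 1.4)/(2.2 − 1.4) = 0.75 of the way from the depolarization measured at 15 mM to that at 30 mM. Check each additive for optical interference in cell-free dye solution.

A typical response will probably be nearer 20 mV than 10 mV, although that expectation is only moderately secure and should not be reported without the recordings.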